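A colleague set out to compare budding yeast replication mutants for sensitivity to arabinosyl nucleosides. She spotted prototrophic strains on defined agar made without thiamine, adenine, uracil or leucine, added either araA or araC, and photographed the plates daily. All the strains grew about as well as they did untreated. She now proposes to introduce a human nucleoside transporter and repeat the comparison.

A transporter would leave the main obstacle in place. Her medium already permits adequate uptake, but the drugs remain largely inactive because yeast is poor at their initial phosphorylation. She should instead integrate two human genes, ADK (adenosine kinase) to activate araA and DCK (deoxycytidine kinase) to activate araC. DCK alone risks a weak araA response. She can then retest on the same medium, beginning around 10–20 μM. This pair suffices in W303, and she can check it in her own background by comparing an engineered Pol δ proofreading mutant with its engineered parent.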